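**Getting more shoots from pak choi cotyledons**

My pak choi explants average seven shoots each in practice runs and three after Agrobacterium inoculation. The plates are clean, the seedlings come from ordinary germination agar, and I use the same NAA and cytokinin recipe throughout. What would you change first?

Try germinating the seed on 50 µM tenoxicam, an immunity dampener, and omit it afterwards. Infection itself suppresses regeneration. In Chinese cabbage, treating seedlings gives roughly a third more shoots, whereas dosing during co-cultivation or shoot induction does not help. Evidence is thin and some Brassica material does not respond, so compare each stage separately against solvent in your pak choi, scoring shoots per infected explant. Also hold cytokinin steady and test higher NAA on inoculated explants, because practice runs can underestimate the auxin they need.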